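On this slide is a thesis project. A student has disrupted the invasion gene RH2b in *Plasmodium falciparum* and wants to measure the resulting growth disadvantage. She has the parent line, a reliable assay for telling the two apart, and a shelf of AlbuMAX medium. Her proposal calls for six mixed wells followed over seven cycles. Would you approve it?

I would ask for a parallel arm in human serum. A ligand's loss can be barely detectable in AlbuMAX and severalfold costlier in serum, so she risks dismissing a gene that matters. Whether RH2b behaves that way is something she must test. She should adapt both lines separately for two cycles to 0.5% AlbuMAX II and to 10% compatible, non-immune serum, then compete them in each with matched red cells. In each medium, the cost is the decline per cycle in the knockout's log odds. She should report both and test their difference.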